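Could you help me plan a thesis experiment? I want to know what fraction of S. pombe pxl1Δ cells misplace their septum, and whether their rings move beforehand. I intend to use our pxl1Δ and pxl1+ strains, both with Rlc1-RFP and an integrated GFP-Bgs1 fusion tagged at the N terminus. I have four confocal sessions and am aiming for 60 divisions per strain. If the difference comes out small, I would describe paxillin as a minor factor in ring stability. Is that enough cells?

Your choice of strains matters more than your cell count. Cells lacking Pxl1 have less ring sliding and milder septation defects when they carry that GFP-Bgs1 fusion. Filming more would only measure the partly rescued phenotype more precisely, even with a control carrying identical tags. A small difference would in all likelihood sell paxillin short.

Start by getting pxl1Δ and pxl1+ with untagged Bgs1, both with and without Rlc1-RFP. Confirm the genotypes and keep several independent isolates of each.

Next, answer your first question without using the confocal sessions. Add Calcofluor White to early log-phase cells at 50 μg/ml, including your two current strains alongside the new ones. Take L as cell length and d as the distance from septum to nearest end. The percent offset is 100 × (L/2 − d)/L, and you should report the proportion above 10%. Something like a third of septa cross that line in the untagged deletion, while wild-type septa virtually never do. List multiseptated cells apart from singly septated ones.

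Then compare the mutant-minus-control difference with and without Rlc1-RFP in the untagged Bgs1 strains. Close agreement, with a tight confidence interval, clears the marker for septum position and septation.

After that, use the sessions to look at movement, which stained snapshots cannot reveal. You could add GFP-Atb2 to follow the spindle, leave Bgs1 untagged, and collect a frame every three minutes at 28°C with 5 μg/ml Calcofluor White. Record ring position from assembly until the septum becomes visible, since the rings stop sliding then. Sixty divisions per strain is a reasonable start for seeing whether they move.

Finally, show your current strains beside the new ones with the allele stated, and use them whenever you need to see where Bgs1 is. Base the thesis claim about paxillin's importance on the cells with untagged Bgs1.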